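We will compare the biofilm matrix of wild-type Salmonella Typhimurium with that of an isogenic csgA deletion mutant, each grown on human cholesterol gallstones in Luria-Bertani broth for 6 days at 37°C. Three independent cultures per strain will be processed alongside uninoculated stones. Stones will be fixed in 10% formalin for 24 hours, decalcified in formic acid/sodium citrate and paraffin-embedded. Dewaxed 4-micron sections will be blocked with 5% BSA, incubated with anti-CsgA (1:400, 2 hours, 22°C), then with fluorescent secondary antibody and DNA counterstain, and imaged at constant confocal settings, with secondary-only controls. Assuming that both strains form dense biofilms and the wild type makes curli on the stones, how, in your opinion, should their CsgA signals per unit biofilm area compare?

Your comparison depends on curli surviving processing and remaining accessible to antibody. Dense, formalin-fixed matrix can exclude antibodies or mask epitopes, which could make an abundant protein look scarce. However, 4-micron sections expose the biofilm interior directly, and curli are extracellular fibres with many repeated subunits. Masking would have to be nearly complete to bring the wild type down to a mutant with no CsgA at all. Some dimming is much more likely.

The formic acid deserves a thought, because it is used to dissociate curli into monomers. That normally takes concentrated acid, roughly 90%, on unfixed material. A citrate-buffered decalcifier is much milder, and your fibres will already have been cross-linked for 24 hours. Wholesale extraction is unlikely, and acid exposure may even help uncover amyloid epitopes.

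The stones themselves will lose much of their cholesterol during dehydration and clearing, so sections may fragment and some surface biofilm may detach. Fixed cells and curli do not dissolve in those solvents, though. With dense growth, this should mainly reduce the area available to score, and measuring signal per retained biofilm area largely accommodates that. Define that area from bacterial DNA staining, using the uninoculated stones to recognise autofluorescent pigment.

I would expect clearly higher CsgA signal per unit biofilm area in the wild type, probably as patchy staining around and between cells, with the csgA mutant close to the secondary-only background despite its dense growth. The mutant also reveals any nonspecific binding of the primary antibody. Report the background-subtracted difference, since a fold change against a near-zero signal would be unstable.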